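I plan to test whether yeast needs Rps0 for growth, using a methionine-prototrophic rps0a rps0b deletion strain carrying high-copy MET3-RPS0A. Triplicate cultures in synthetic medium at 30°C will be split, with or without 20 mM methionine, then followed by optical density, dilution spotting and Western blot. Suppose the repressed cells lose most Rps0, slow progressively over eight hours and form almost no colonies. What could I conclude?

I'll follow Rps0 from its only source, the plasmid. Methionine shuts down MET3 transcription, the message decays, and existing protein stays in 40S subunits, which are shared among daughter cells. Growth should therefore fade over several generations as ribosomes are diluted, which fits the eight-hour slowdown. Leaky expression from many plasmid copies could sustain some growth, but the blot shows substantial depletion, and any remainder would only understate the requirement. Cells that lose the plasmid also lose Rps0, so they offer no escape.

Could the methionine itself be stopping growth? At 20 mM it might slow yeast somewhat, but it would have to nearly abolish colony formation, which is unlikely in an otherwise normal strain. The same strain with constitutively expressed RPS0A would confirm that. Because the strain makes its own methionine, the unsupplemented culture is a valid comparison.

Finally, I follow the cells onto plates. If those contain methionine, repression continues, so missing colonies show failure to proliferate without establishing death.

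I would conclude that Rps0 is required for sustained growth under these conditions, with RPS0A alone sufficient to supply it. Whether depletion kills the cells, and which step of ribosome production or translation fails, would need separate experiments.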